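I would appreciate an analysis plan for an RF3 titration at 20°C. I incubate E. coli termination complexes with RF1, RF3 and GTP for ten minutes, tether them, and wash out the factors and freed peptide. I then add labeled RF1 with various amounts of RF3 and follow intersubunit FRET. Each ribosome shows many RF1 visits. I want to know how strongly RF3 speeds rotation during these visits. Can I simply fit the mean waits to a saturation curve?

Yes, the ordinary fit is right. At 20°C, an extra delay of tens of seconds matters when a ribosome carrying peptidyl-tRNA terminates for the first time. Yours went through termination during the ten-minute incubation, and your question concerns the later visits themselves. Those ribosomes are already activated, so no correction belongs in your analysis.

1. Keep the stage at 20°C, supply GTP throughout, and leave out ribosome recycling factor so that the complexes remain available for RF1.

2. Record at 10 frames per second, because the fastest waits last only a few tenths of a second. Without RF3, the mean wait can be roughly 10 to 30 s, so use movies of several minutes and dyes lasting around 300 s.

3. Include zero RF3, and extend the series until further RF3 no longer shortens the wait.

4. Measure each interval from RF1 arrival to rotation, and calculate the mean at each concentration. Estimate uncertainty by resampling whole ribosomes, since each contributes several visits.

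5. Fit τ = (K + [RF3])/(k0·K + k3·[RF3]). In this expression, K is the RF3 dissociation constant, k0 is the rotation rate without RF3, and k3 is the rate with RF3 bound. The curve starts at 1/k0 and levels off at 1/k3.

6. Compare your fit with rough planning values of 0.03 to 0.08 per second for k0 and 3 per second for k3. If you have labeled RF3, you can confirm k3 by timing rotation from its productive arrival, ignoring earlier unproductive visits.

7. As a check on the complexes, see whether RF1 leaves after rotation at about 0.8 to 1 per second.

Report k3/k0 as the acceleration by RF3, along with K and the temperature, and describe the values as applying to RF1 rebinding.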